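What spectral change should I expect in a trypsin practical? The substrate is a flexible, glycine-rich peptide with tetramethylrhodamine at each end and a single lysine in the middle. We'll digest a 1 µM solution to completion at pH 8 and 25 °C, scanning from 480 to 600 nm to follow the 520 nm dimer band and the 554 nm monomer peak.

You needn't worry about the enzyme's own absorbance, since trypsin has essentially none in that window. Using dye contact to report separation does raise another question, because stacking depends on orientation too. Where a rigid protein bundle grips short-tethered rhodamines, loosening it can increase the dimer band, probably by letting dyes that are still neighbours align.

Your chain is flexible from the outset, so its dyes can already stack, and cleavage has no such grip to release. It simply lets the two halves diffuse apart in a solution too dilute for appreciable pairing.

Expect the textbook result: absorbance falls near 520 nm and rises near 554 nm. Scan before adding trypsin, then follow the declining A520/A554 to its plateau.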